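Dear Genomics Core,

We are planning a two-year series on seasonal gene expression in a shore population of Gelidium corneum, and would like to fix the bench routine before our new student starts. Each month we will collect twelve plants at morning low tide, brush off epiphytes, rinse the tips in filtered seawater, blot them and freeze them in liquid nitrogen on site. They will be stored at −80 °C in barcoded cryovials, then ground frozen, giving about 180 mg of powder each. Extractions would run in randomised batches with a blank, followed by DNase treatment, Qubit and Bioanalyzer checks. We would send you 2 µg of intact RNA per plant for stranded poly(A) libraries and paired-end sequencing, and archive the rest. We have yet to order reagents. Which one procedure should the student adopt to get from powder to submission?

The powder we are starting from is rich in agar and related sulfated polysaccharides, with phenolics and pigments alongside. Is that enough to rule out a simple column? Composition alone will not tell us, and here we must rely on what has been measured in test extractions of seaweeds. Columns tend to fail with browns, probably because of their alginate and much heavier phenolic load, and can do poorly with carrageenan producers such as Chondrus. Agar producers like our Gelidium behave differently, on the limited evidence available. Guanidine and silica give roughly 10 µg from this much powder, generally more intact, whereas CTAB with lithium chloride often falls short of our 2 µg.

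I would adopt an ordinary plant RNA kit with guanidine lysis and a silica column. Vortex the powder straight into lysis buffer while frozen, spin out debris, bind, wash, elute and treat with DNase. Before ordering in bulk, confirm on three 180 mg aliquots that yield exceeds 2 µg and 28S/18S reaches 1.0.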